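A rule of thumb inherits the peculiarities of the material on which it was developed.

One DNA strand displaces another at nearly top speed once it has a six-base overhang to grip. With an overhang of the mimic PNA, that rule promises too much speed and too early a ceiling, probably partly because stronger pairs must break.

In earthworm tests, watering to about half of holding capacity suits artificial soil. Natural soils can remain too dry, since their fine pores withhold water, and must be matched by suction instead.

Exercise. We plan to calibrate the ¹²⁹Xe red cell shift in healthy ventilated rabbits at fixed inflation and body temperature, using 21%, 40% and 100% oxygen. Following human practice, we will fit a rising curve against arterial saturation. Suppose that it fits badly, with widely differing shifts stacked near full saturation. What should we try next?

Solution. The human curve brings a ceiling, as the DNA rule does, and a percentage scale, as the soil rule does. Neither need suit rabbits. Forcing the fit could flatten a real response into apparent noise, and lead us to abandon the measurement.

This remains a suspicion for rabbits. In pigs, however, the shift runs opposite to the human one, declining with oxygenation, and it seems to decline about 2 ppm further from 40% to 100% oxygen, when saturation has already levelled off. The membrane peak does not follow.

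Refit the peaks with starting values from the averaged rabbit spectrum, and check their separation, since equal movement suggests a reference problem. Then add intermediate oxygen levels in random order, sampling arterial blood after about 20 minutes at each. Regress shift on oxygen pressure, leaving the slope's sign free. If oxygen explains the scatter, the stacked points should spread into a trend.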